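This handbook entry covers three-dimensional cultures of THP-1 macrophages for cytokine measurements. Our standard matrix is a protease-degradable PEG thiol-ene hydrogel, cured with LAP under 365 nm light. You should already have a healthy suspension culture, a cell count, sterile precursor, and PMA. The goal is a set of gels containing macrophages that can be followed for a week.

1. Encapsulate untreated monocytes. Macrophages differentiated on plastic can survive poorly under curing conditions that monocytes tolerate, possibly because of radical sensitivity.
2. Incubate the cured gels in complete medium with 200 nM PMA for 72 hours, so that differentiation follows polymerization.
3. Wash at least twice and add PMA-free medium, because leftover PMA can affect secretion.
4. Count live and dead cells on days 1, 3, and 7, and confirm differentiation with CD11b and CD68. The evidence is narrow and results vary between labs, so your formulation needs its own check.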